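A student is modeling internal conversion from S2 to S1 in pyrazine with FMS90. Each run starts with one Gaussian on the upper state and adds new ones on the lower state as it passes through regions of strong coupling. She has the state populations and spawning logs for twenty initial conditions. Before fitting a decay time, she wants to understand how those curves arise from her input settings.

Population can transfer only into basis functions that exist. Let A be a child's absolute overlap with its parent at spawning, and B its largest absolute overlap with existing functions after back-propagation. FMS90 demands both resemblance and novelty, so acceptance requires

B < omax < A.

As omax approaches one, the right inequality fails. As it approaches zero, the left fails. Hence either 0.9 or 0.1 can remove useful children and slow the decay, and increasing omax cannot converge the basis. She should use about 0.4–0.6, a range that comes from experience rather than from this inequality.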